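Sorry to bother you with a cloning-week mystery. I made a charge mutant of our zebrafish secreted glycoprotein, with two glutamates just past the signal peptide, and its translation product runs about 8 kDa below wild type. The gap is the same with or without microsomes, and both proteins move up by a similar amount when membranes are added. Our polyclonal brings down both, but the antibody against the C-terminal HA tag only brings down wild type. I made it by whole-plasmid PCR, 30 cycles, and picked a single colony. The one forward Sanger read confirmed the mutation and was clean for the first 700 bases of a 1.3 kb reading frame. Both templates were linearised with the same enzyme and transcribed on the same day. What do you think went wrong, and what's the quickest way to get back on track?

Your clone almost certainly picked up a second mutation during PCR, either a premature stop or a frameshift. That would remove the HA tag while leaving the polyclonal's epitopes, and the normal shift with microsomes says import and glycosylation are working. Losing 8 kDa means roughly 70 residues, which puts the stop near base 1,100, well beyond your read.

Send that plasmid for a reverse read from just downstream of the tag today. At the same time, pick three or four more colonies and send the minipreps for whole-plasmid sequencing, or cover the entire reading frame from both ends. One will probably be clean. While you wait, you can translate them and look for a full-length product that comes down with anti-HA.

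If none is right, move a restriction fragment from the verified first 700 bases, carrying your glutamates, into the wild-type plasmid. Alternatively, repeat the mutagenesis with a high-fidelity polymerase, 16 to 18 cycles and a DpnI digest.

In the unlikely event that the reading frame is intact, look for a newly created site for your linearising enzyme and compare the two cut templates on a gel, since a shortened template would also lose the tag. Either way, repeat any measurements made with this clone.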